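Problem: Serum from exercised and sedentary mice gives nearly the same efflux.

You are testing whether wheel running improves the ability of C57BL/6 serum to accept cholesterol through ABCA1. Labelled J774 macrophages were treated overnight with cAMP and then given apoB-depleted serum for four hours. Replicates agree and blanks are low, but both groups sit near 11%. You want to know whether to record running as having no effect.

Likely cause: The readout mostly reflects other routes. With mouse serum, expect ABCA1 to supply only about 1 of those 11 percentage points, within a range of 0-2. Experience with human serum can suggest a share several times too large. Even a 50% gain in the ABCA1 component would lift your total only to about 11.5%.

Remedy:

1. Rerun each serum in at least triplicate on cells kept for 16-18 hours with and without 0.3 mM cpt-cAMP.
2. Calculate 100 × medium counts / (medium + cell counts), and subtract the matching serum-free blank.
3. Take treated minus untreated efflux as the ABCA1 proxy, keeping negative values. Report both totals too.
4. Compare the groups using one difference per mouse.

If the differences are close to zero, test lipid-free apoA-I before replacing your cAMP. A severalfold rise with that acceptor shows that induction worked.

If no serum remains, report total efflux and call the ABCA1 share unmeasured but probably small. The expected range rests on limited evidence, so prefer your own paired values once you have them.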